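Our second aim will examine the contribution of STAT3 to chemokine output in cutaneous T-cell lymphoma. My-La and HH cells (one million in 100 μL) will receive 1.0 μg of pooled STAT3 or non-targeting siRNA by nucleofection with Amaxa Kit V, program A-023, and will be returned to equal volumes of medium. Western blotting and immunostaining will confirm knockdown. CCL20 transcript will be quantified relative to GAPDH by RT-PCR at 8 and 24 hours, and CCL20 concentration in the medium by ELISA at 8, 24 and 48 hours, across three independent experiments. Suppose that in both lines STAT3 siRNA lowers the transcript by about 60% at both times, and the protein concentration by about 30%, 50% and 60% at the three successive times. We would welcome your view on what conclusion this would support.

I picture a cell going through this experiment. It is pulsed, briefly made permeable and returned to medium, where it reseals or dies. That stress is shared with the non-targeting control. The siRNA reaches the cytoplasm immediately and starts removing STAT3 message, but existing STAT3 protein takes hours to decline, so the cell initially secretes CCL20 much as before. An effect by 8 hours is quick, though plausible with direct delivery, and I would include that time in the Western blots.

My main concern is that these lymphoma cells may rely on STAT3 for survival and growth, so equal volumes of medium could eventually hold unequal numbers of cells. To explain the ELISA alone, however, the knockdown cultures would need to average about 30% fewer producing cells over the first 8 hours and half as many over the first day. Slower division cannot do that so early in cells that double roughly every day or two, and death would have to be rapid and extensive. More decisively, having fewer cells would not itself lower CCL20 relative to GAPDH. That ratio is already down 60% at 8 hours and stays there, rather than worsening as I would expect in a progressively dying culture.

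I then follow the secreted protein. The medium retains CCL20 made before knockdown took hold, which dilutes the early difference. As later secretion dominates, the deficit should approach the transcript reduction, just as the sequence of 30%, 50% and 60% does. Cell loss could contribute at 48 hours, and viable counts would size that contribution, but it is not needed to explain the pattern.

With knockdown confirmed, I would conclude that STAT3 supports CCL20 expression, and consequently its secretion, in both My-La and HH cells. The data would not establish whether STAT3 acts directly at the CCL20 promoter or through an intermediate.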